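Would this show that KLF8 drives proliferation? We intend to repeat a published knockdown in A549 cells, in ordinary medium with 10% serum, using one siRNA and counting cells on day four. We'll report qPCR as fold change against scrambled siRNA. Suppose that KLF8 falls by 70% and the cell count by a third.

**Best answer:** Your evidence for the target would be a ratio, with the starting amount taken on trust. Normalising sets any control to one, however faint, so a fall from almost nothing looks as impressive as a fall from plenty. You could end up crediting KLF8 with an off-target growth defect.

That is the likelier reading here. Notwithstanding the paper, baseline KLF8 mRNA in A549 sits below one part per million, far under the modest housekeeping gene TBP. Before transfecting, look at raw Ct values in your stock. The mid-thirties, or a lag of roughly five cycles or more behind TBP, is a bad sign. Unless expression is convincing, choose another line from the control samples of several unrelated RNA-seq studies, and confirm KLF8 there before starting. Then require protein loss, agreement between independent siRNAs, and rescue with a resistant construct.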